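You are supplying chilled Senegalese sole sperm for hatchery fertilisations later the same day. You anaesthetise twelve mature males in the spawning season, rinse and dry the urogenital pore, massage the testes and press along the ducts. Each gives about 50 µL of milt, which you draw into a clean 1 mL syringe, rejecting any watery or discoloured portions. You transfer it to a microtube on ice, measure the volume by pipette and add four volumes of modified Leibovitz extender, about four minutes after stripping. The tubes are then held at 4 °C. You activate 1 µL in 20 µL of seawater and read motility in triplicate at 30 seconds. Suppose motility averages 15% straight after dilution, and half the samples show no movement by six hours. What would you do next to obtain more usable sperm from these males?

Motility is already poor at the first reading, so better storage alone cannot give me much. Either these males produce mostly immotile sperm, or the cells are deteriorating between the duct and the extender. Sole often give small amounts of indifferent milt, but these are mature fish in season, and I have no measurement from before those four minutes with which to blame them.

The assay seems an unlikely culprit. A twentyfold dilution in seawater should activate the cells fully, and triplicates limit counting error. Reading at 30 seconds may miss the peak, but sole sperm generally swim for longer than that, and the timing would not explain the decline over six hours. Chilled Leibovitz extender is a reasonable holding medium, and rinsing and drying the pore deals with external seawater.

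Drying does nothing about urine, however. Pressing along the ducts can also empty the bladder, and in 50 µL of milt, a few microlitres would be a substantial contamination without looking watery or discoloured. Urine alters pH and osmolality, which can damage sperm or trigger them prematurely. Their swimming lasts only a minute or two, so any cells activated in the syringe would be exhausted before I added extender. I would score them as immotile, just like cells that had never been able to swim, and the injured remainder would keep badly.

If that is happening, stricter rejection would waste scarce milt, and hormone treatment would only send more sperm through the same exposure. Immediate dilution would weaken and buffer the contaminant before it had minutes to act. The pipette measurement is not worth that delay, since I can get the volume by weighing.

I would collect straight into a preweighed syringe holding 200 µL of chilled extender, mix at once and adjust the dilution afterwards. I am moderately confident this will help, though urine remains an inference. To find out, I would collect a portion from each male the old way, alternating which comes first, and compare motility immediately and at six hours.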